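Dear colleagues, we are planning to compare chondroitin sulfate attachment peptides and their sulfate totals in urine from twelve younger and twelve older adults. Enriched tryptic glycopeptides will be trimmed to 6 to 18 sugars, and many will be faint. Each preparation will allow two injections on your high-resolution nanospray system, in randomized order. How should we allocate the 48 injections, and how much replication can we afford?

Instrument drift is the usual concern in a series this long, but randomizing the order keeps it from systematically favouring either group.

Your replication depends on whether two kinds of information need separate measurements. When one of them involves a fragile group, it is tempting to reserve half the effort for protecting it. Yet damage seen after an energetic step may be largely confined to that step, probably because earlier handling is too mild to break many bonds. The protection then costs a great deal and buys little.

Here that would mean one positive injection for peptides and one negative injection for sulfates, leaving neither replicated. Switching polarity within runs would instead use up cycle time, so your faint glycopeptides would be identified less often.

Book all 48 in positive mode, as technical duplicates. These glycopeptides lose sulfate heavily during HCD, whereas loss in gentle nanospray appears limited, so each injection can answer both questions. We will spray near 1.8 kV, record MS1 at 120,000 resolution over m/z 600–2000, and fragment charges 2+ to 7+ in a three-second cycle. Your search should treat the whole glycan as a neutral loss, taking the peptide from the fragments and the sulfate total from the precursor.

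Allow a pause after the first run, since this behaviour isn't established across instruments. Bikunin in the urine should show roughly one sulfate per GalNAc near the linker. If it suggests substantial loss, we will soften the source before continuing.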